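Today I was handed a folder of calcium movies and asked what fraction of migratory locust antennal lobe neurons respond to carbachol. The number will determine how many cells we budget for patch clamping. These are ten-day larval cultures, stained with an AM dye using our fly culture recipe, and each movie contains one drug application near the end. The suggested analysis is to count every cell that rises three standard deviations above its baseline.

Before counting, I need to know whether a flat trace could have shown a response. Cultured locust neurons rapidly clear several common AM dyes from their cytosol, both into compartments and out of the cell. With a fly recipe and a late stimulus, I could be counting the cells that happened to keep their dye. Neither a lower threshold nor detrending would bring the others back.

I will look for puncta and fading, but these movies lack a positive control. The warning rests on qualitative observations from a single lab, so I should test our dye directly.

I will load sister dishes with either our dye or Cal-520 AM, the latter at 8 µM in L15 with 10 mM HEPES, pH 7.3, for 90 minutes at 30 °C. Some will get 5 µM calcimycin immediately and others at the usual stimulus time. An ionophore should brighten cells whatever receptors they carry.

If our dye responds strongly at both times, I can use the folder. If only Cal-520 does, I will record again with it, finishing each movie with calcimycin.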